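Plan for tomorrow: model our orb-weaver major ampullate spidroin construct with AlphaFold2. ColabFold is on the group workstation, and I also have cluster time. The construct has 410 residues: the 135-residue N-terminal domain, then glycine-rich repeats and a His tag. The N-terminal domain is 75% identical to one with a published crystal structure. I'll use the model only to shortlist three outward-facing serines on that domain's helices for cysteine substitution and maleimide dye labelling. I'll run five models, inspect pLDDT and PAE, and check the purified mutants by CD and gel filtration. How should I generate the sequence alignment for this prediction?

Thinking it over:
The alignment only has to support a decent model of a small helical domain, because all I need is three exposed serines. ColabFold's MMseqs2 search would take minutes, while a full database search on the cluster would cost me a queue and some setup. I need a reason to think the slower route would change my shortlist.

The repeats are the likeliest source of trouble. They make up about two thirds of the construct and could attract unrelated glycine-rich sequences, leaving an alignment that looks deep but barely covers the N-terminal domain. Still, the hits are local, and that domain is distinctive and conserved across spidroins, so it should recruit its own relatives. Poor confidence over the repeats and tag is expected, and I am not choosing sites there.

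Could the family be too small even so? Spider sequences are hardly as plentiful as bacterial ones, but at 75% identity to a crystal structure, the five-helix fold and its register are essentially settled. A thin alignment would show itself as low pLDDT or high PAE within the domain, which I am already inspecting. More remote homologues are unlikely to turn an exposed helical serine into a buried one.

Then there is the chemistry of the domain itself. It dimerises as the pH falls, so a serine exposed in a monomer could face its partner, and orb-weaver versions often carry a native disulfide. Both bear on which residues I pick and how I label, but no alignment method would alter either. The related structure and my own sequence are there to consult as I choose, and CD and gel filtration should reveal gross disruption in the mutants.

I am confident that extra searching would buy me nothing useful. Tomorrow I will submit the construct to ColabFold on the workstation with its default MMseqs2 alignment, using UniRef plus environmental sequences, run the five models, and leave the cluster time for something else.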